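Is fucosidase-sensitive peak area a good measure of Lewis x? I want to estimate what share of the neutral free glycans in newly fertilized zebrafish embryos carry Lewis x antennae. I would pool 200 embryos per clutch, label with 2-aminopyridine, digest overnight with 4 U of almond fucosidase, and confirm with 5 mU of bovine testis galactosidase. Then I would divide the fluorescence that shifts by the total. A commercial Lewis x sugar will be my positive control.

That ratio captures ordinary Lewis x, but it can miss α1-3 fucose on antennae assigned an additional Galβ1-4Gal cap. In fertilized zebrafish eggs, such glycans can withstand both enzymes at your doses. How much you would miss is unknown, as the observation is only qualitative, and your uncapped control cannot tell you.

Run LC-MS on each peak and look for hexoses left over after allowing for the core and one galactose per antenna. Hex7HexNAc3dHex2 is the sort of composition to flag, although mass alone cannot prove a cap.

Then test both enzymes on an authentic capped, fucosylated glycan, or on a flagged peak if you cannot obtain one. Include Lewis x and Galβ1-4GlcNAc controls, and try 40 U of fucosidase and 50 mU of galactosidase as an experiment alongside your usual amounts. Count lost residues by MS, because a peak can move when only its uncapped antenna digests.

Unless the capped antenna is cleaved or another structural method settles it, report your ratio as enzyme-sensitive Lewis x and list the flagged material separately as "resistant, unresolved".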